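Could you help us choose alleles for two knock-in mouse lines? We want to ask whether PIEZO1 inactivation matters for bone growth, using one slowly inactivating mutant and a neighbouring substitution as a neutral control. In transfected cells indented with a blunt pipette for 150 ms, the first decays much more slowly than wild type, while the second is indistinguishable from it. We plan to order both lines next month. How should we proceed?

Validate the control allele before ordering, because your whole comparison depends on its being neutral. Force subsides beneath a motionless pipette, and the resulting deactivation can probably give a defective channel ordinary-looking decay. You could end up breeding two impaired lines.

1. Record both alleles and wild type under cell-attached pressure clamp, using high-potassium bath solution and a −60 mV holding potential.
2. Deliver 500 ms steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg. Allow about ten seconds for recovery.
3. Locate three near-saturating pressures on each response curve and average peak/end current across them. Expect roughly 5 for normal channels and nearer 2 for impaired ones.
4. Because patches adapt too, divide the −60 mmHg peak immediately after 500 ms at −20 mmHg by a rested peak. A ratio above wild type's suggests less inactivation.

Accept the control only if steps 3 and 4 both match wild type. The masking has not been consistent across laboratories, so compare these results with your indentation data.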